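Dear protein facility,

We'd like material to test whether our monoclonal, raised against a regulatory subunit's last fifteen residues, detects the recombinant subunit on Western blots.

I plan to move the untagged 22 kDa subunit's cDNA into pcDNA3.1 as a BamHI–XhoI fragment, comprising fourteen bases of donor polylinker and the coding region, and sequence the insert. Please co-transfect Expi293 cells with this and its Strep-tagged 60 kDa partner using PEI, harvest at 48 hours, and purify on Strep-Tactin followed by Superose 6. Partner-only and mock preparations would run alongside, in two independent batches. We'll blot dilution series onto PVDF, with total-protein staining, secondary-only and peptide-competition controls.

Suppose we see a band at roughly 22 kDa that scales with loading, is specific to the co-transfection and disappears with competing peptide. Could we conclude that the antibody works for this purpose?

The main alternative to consider is that the band is a host protein. Expi293 cells may make their own version of the subunit, which could bind the tagged partner, survive both columns and be recognised by your antibody. Peptide competition would not distinguish it from the recombinant protein. However, it should also appear in the partner-only preparation, which has the same bait, cells and purification. Resin-binding contaminants should likewise appear in the mock.

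That comparison could mislead if the preparations contained very different amounts of partner, since co-transfection can change expression and complex formation can shift elution from Superose 6. Your total-protein stain and dilution series let you compare lanes at similar partner loading, so a large imbalance would be visible. A partner fragment seen only after co-transfection is conceivable, but it would need both to run near 22 kDa and to cross-react with this antibody. That is an unlikely coincidence, and the secondary-only blot covers signal arising without the monoclonal.

The construct also deserves thought, because the epitope lies at the very end of the protein. A missing stop codon would add vector-encoded residues and could spoil recognition of a free carboxyl terminus. The fourteen polylinker bases could give a poor initiation context or contain a competing start codon. Your sequencing will reveal these features, and they mainly threaten to weaken or abolish the signal. They would complicate a blank blot, but would hardly create the positive pattern you describe. Similarly, failure of the untagged subunit to stay with its partner would cost you the band.

I would go ahead as planned. If that pattern appears in both batches, I would be confident that the antibody detects the recombinant subunit on Western blots, with only a small risk of mistaken identity. Detecting endogenous amounts in crude lysate is a separate question, which your stated purpose does not require you to answer.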